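Some sugar chains in zebrafish eggs end with one galactose joined to another. Bovine testis galactosidase, an enzyme used to detect terminal galactose by removing it, leaves this cap in place. An analyst who scores unchanged chains as negative therefore undercounts terminal galactose, even while ordinary standards digest perfectly. A control vouches only for the form of the target that it contains.

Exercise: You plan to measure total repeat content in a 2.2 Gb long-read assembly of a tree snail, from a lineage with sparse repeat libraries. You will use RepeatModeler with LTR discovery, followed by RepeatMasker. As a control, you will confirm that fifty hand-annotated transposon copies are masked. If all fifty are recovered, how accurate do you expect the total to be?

Solution: The control contains one kind of repeat, whereas the claim covers every kind. The fifty transposons are equivalent to the ordinary sugar standards, and long satellite arrays to the capped chains. Library discovery is aimed at interspersed elements, and RepeatMasker's tandem search at short units, so most tandem sequence can be missed despite a perfect control. Expect the total to err low. The omission can be around a quarter of the assembly, but evidence on its size is limited, and a tandem-poor genome may lose little.

To measure it, hardmask interspersed repeats in a working copy, so that they are not counted again. Run Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`, and merge overlapping hits. Recovering transposons does not validate their classification either, so compare class percentages with an independent pipeline such as HiTE and give ranges. Report total repeats as the union of tandem and RepeatMasker intervals divided by assembly length, and softmask the original assembly with that same union.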